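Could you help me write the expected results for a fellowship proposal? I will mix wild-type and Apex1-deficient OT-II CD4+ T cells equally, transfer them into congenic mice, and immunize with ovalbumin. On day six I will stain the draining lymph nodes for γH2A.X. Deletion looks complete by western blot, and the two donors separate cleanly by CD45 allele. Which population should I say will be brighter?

Predict that wild type will be brighter. Healthy dividing T cells stain strongly because γH2A.X reflects replication and repair signaling. Without Apex1, cells cycle less and abasic sites stay uncut, which plausibly explains why staining falls while lesions and apoptosis rise.

Divide knockout intensity by wild-type intensity in each mouse, expecting less than one. Measure the damage separately with an aldehyde-reactive probe on DNA from sorted cells, and add annexin V for apoptosis. The evidence is limited and results differ between labs, so confirm the direction in a pilot.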